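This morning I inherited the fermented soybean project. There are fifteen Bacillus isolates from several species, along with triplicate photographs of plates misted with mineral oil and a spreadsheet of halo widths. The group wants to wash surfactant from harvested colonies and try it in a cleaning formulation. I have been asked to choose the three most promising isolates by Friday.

My first impulse is to sort the spreadsheet, but we will be using what washes off the colony, and the halos show what moved away from it. Different species can make different lipopeptides. One that barely migrates would look poor on all three plates even if the colony were loaded with it.

I cannot tell whether that affects this collection, and there is little evidence on how often it matters. I will therefore regrow all fifteen, with three independent cultures each, on paired plates. One plate gets oil. From the other, I will scrape the colony into 500 µL of sterile water, vortex for 10 seconds, and match optical densities. Then I will measure a 20 µL drop after one minute on Parafilm and score it as (sample − water) / (SDS − water), using 1% SDS. If the leaders plateau, twofold dilutions should separate them.

The drop scores will decide my shortlist, with halo widths listed alongside and disagreements retested. I should also mention that water may leave very hydrophobic material behind.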